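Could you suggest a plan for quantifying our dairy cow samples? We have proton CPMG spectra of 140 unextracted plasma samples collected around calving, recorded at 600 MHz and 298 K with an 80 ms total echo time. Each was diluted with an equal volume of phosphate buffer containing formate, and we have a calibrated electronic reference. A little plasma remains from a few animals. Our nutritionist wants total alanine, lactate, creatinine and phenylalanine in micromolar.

Plan to measure widths as well as areas. CPMG suppresses signal from protein-bound metabolites, so areas alone may read up to about a third low. Under fast exchange, the surviving peak broadens in step with that loss.

1. Calculate visible concentrations against your electronic reference, including the twofold dilution.
2. Run well-shimmed, protein-free standards containing formate, matching buffer, temperature and apodization.
3. In every spectrum, fit the full width at half maximum, in Hz, of formate and one resolved line per metabolite, deconvolving multiplets.
4. Subtract the standard's formate width from the sample's. Formate does not bind protein, so this difference measures shimming.
5. Subtract that difference and the metabolite's standard width from its sample width to obtain B.
6. Calculate total = visible × (0.9984 + 0.567 × B) for each metabolite in each sample.

Inspect the fits, because a 0.1 Hz error moves the factor by about 0.06. Add no separate T₂ correction, which would count the loss twice. The coefficients match your settings but come from one instrument, so check them for cattle against methanol extracts of your remaining plasma. Report linewidth-corrected estimates of total concentration.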